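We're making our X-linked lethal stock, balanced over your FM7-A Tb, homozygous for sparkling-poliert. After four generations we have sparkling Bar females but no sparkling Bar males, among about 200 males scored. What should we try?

Those males are almost certainly dying, so change balancers. FM7-A is an X;4 translocation: its X tip, which carries essential genes, sits with its rDNA on an unmarked fourth chromosome. That fourth is wild type for sparkling, so making sparkling homozygous removes it and kills balancer males. Females survive because their other X supplies the tip.

To finish the stock:

1. Cross sparkling, kidney-eyed virgins to males of another balancer, such as a fluorescent FM7c. Keep the non-Tubby, kidney-eyed daughters, which carry the lethal. Expect essentially no sons.
2. In parallel, cross FM7c-bearing virgins to males from your pure sparkling-poliert stock and keep the Bar sons.
3. Cross those sons to virgin daughters from step 1. Both are heterozygous for sparkling, so about a quarter of the offspring will be homozygous.
4. Set up five to ten single-female vials with sparkling carriers and sparkling Bar males. Keep those giving only sparkling daughters and no non-Bar sons, which confirms that the lethal is still there.

If you need FM7-A, the free duplication Dp(1;f)1187 rescues the males by supplying the X tip. Check that it doesn't also cover your lethal.

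Misscoring is less likely, though the glazed surface is harder to see on a male's narrow, pale eye. To check, cross sparkling, kidney-eyed virgins to pure sparkling males. With the translocation, you'll get sparkling daughters and essentially no sons. If some daughters have smooth eyes, their mother wasn't homozygous, so reselect with the pure sparkling stock beside you for comparison.

To check doubtful males, including those for step 4, cross about ten individually to sparkling-poliert virgins and score their sons, which won't carry Bar. A homozygous father gives all sparkling sons, a heterozygote gives a mixture, and a non-carrier gives none.

Keep the original lethal stock until the new one is confirmed. Its homozygous balancer females can breed, so check every few generations that kidney-eyed carriers remain plentiful.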